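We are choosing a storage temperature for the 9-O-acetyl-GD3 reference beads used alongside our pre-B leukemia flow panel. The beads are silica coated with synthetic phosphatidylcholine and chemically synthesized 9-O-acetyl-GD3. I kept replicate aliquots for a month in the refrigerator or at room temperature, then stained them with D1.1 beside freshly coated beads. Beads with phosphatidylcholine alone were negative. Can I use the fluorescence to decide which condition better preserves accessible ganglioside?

Yes, the ordinary comparison will answer that. Gate on single beads, subtract the median fluorescence of the phosphatidylcholine-only control, and divide each stored sample's corrected value by that of the fresh beads. Keep antibody concentration and instrument settings constant, and confirm with a coating series that signal tracks ganglioside loading over this range. Choose the temperature that retains more signal across replicates. A decline could reflect either shedding of the coat or loss of the acetyl group, and both count against that storage condition.

Assigning D1.1 fluorescence to the lipid becomes a problem when cellular glycoproteins are present. In pre-B leukemia lysates, the antibody reveals numerous protein bands, including one at about 75 kDa and one at about 100 kDa ascribed to sialylated nucleolin. Proteins can bear 9-O-acetyl sialic acid and retain it through Western blotting, so staining of cells may overstate the ganglioside.

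Your beads were built from synthetic lipids and carry no cellular protein. Their specific signal can be read as accessible ganglioside without any protein workup.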